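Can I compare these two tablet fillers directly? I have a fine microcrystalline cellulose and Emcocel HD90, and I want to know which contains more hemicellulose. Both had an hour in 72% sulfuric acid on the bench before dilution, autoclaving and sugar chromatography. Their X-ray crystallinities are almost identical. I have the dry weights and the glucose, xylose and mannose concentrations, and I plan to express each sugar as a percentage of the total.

Best answer: First total the sugars, as polymers, against dry weight. Coarse, agglomerated grades like HD90 can remain partly undissolved after an hour's swell despite ordinary crystallinity. The missing glucose makes hemicellulose's share look larger.

Ball-mill and dry the powder, then swell 5 mg in 50 µL of 72% acid for four hours at room temperature before diluting and autoclaving. Expect considerably more glucose with little change in xylose or mannose. Evidence for this timing is thin, so confirm it against one-hour tubes. Several percent may still be missing, which you should report.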